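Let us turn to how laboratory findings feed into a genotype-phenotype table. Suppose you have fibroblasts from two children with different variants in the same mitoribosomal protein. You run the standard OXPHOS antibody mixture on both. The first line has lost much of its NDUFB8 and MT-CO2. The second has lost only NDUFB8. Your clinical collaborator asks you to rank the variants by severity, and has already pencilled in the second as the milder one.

You cannot rank them yet. The low MT-CO2 in the first child is informative, but the normal band in the second leaves complex IV undetermined. That protein can persist while the enzyme is deficient, even in lethal disease. How, when mitoribosomes make it? Perhaps a little translation sustains a long-lived protein. That idea is untested, and the observation itself rests on few patients.

So check both lines directly. Blot for COX4, which is encoded in the nucleus yet can fall when MT-CO2 does not. Give it its own membrane, since it migrates beside NDUFB8, and never normalize to it. Then, whatever the blot shows, assay the respiratory chain enzymes.

If COX4 is repeatedly below your controls' range, complex IV abundance is reduced. If activity is below the reference range, complex IV is deficient. You may write "unaffected in fibroblasts" only when activity and several subunits are normal. Both children could turn out to have combined deficiency, so ask your collaborator to erase "milder." A surviving MT-CO2 band cannot support that word.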